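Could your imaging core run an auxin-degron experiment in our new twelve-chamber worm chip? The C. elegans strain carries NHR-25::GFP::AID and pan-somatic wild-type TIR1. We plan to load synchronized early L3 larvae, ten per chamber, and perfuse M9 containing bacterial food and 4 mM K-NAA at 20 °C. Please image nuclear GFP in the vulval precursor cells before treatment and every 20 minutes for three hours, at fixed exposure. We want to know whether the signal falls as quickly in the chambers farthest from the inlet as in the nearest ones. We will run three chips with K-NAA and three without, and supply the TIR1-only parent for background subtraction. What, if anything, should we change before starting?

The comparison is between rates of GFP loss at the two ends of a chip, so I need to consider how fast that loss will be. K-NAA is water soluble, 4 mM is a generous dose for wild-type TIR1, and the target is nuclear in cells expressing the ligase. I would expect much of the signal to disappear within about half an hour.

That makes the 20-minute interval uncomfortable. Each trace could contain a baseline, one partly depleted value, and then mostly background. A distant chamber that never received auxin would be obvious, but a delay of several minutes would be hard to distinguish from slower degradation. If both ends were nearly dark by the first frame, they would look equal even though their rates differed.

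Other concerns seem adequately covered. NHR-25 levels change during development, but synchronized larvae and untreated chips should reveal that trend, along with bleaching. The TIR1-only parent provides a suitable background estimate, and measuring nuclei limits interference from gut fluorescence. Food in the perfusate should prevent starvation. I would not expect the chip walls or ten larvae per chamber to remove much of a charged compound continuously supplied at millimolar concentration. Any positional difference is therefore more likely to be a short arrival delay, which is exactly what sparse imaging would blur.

Would such a short delay matter, though? A few minutes is small beside a three-hour treatment and may be no larger than the variation among larvae. A chamber supplied poorly enough to compromise the chip should stay brighter for a frame or more, which the planned schedule would show. My half-hour estimate is also only a guess, since depletion speed varies with the TIR1 transgene and can be considerably slower. The first chip will reveal the actual pace.

Faster imaging would add bleaching and workload to resolve a difference of little practical consequence. The existing design measures GFP loss directly, with the same compound and strain at every position, and three treated chips provide three paired comparisons of near and far chambers.

I would start as proposed, with 4 mM K-NAA and imaging every 20 minutes. My only precaution is to time each image from the actual solution switch, so that scanning order cannot create an apparent gradient. I am reasonably confident that this will reveal any important positional difference, while lags of a few minutes will remain below its resolution.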